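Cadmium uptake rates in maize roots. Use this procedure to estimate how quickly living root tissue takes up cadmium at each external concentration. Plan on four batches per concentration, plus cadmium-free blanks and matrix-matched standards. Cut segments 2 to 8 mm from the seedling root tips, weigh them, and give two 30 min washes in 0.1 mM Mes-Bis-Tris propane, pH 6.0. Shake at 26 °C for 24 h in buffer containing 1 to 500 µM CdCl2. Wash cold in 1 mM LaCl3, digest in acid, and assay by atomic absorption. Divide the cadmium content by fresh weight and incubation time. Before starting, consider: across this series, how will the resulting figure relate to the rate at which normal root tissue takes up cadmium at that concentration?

At first sight, cadmium content divided by weight and time gives the uptake rate, and plotting it against concentration should give a curve that levels off as the transporters saturate. This requires the tissue to remain normal and to accumulate cadmium steadily for the whole 24 h.

Cadmium toxicity threatens both assumptions. It might be negligible over a few minutes, but a day at tens to hundreds of micromolar is ample to bind protein thiols, impair respiration and the proton pump, and damage membranes. The dilute buffer supplies no calcium to compete with cadmium or stabilize those membranes, and excised segments have no sugar supply. As the membrane potential falls, transport slows. Once cells become leaky, they can lose soluble cadmium, while also exposing internal binding sites that collect it passively. Lanthanum washing cannot make this residue a measure of normal transport. Because injury rises with dose, it changes the shape of the curve, and neither replication nor cadmium-free blanks will correct it.

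The lowest concentrations should cause much less injury, but even there a daily average includes efflux, induced sequestration and possible depletion of the bath. These make it a measure of net accumulation, probably below the initial influx.

To measure influx, shorten the exposure to about 10–20 min, confirm that accumulation is linear with time, and use a zero-time or cold control to estimate residual wall binding. Check potassium leakage or oxygen consumption at the highest concentration against untreated segments.

As written, the procedure will not give normal uptake rates across the series. It will probably underestimate them at the low end, while at the high end it will describe retention by injured or dying tissue, most likely also below the initial rate, although passive binding could offset this. Any plateau should not be read as transporter saturation.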